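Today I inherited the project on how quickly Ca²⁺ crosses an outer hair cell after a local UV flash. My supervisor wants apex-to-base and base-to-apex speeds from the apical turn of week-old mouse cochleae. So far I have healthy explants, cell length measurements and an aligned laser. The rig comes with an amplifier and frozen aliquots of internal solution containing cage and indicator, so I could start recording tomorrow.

Those aliquots offer known concentrations, but an attached pipette would keep adding Ca²⁺-binding cage. That is probably why patching can cut speeds to about a third and fake a directional difference. I will keep my cells intact and use esters. They get 40 minutes at 37°C in DMEM with 250 µM sulfinpyrazone and 20 µM each of NP-EGTA AM and Fluo-4 AM, then three L-15 washes. Imaging immediately at room temperature, I will flash one pole and fit distance against half-rise time, comparing directions at similar amplitudes within each batch.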